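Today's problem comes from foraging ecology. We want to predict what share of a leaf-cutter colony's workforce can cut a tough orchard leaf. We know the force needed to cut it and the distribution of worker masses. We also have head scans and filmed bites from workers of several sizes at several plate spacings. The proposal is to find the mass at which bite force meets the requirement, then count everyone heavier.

That head count inherits every error in the force-mass line. Workers bit our plates at different angles, and you might adjust them all with one curve. Suppose, though, that small workers are strongest wide open and large ones nearer closed. You could credit small ants with strength they lack, shortchange large ones, and misplace the cutoff.

Begin by correcting readings for alignment and for jaw and sensor leverage. For each size class, fit

F = σ exp[−β(1 − L/Lopt)²] × (V/Lopt) × cos φ × Li/Lo,

using σ = 1.16 MPa and β = 5.34. The scans supply muscle volume V, out-lever Lo and, by rotating the jaw, fibre length L, pennation φ and in-lever Li. Your unknown is the angle where L equals its optimum, Lopt. Regress it on mass before considering a shared value.

Divide each bite by its predicted fraction of peak and refit against mass. That gives maximum capacity. For this leaf, multiply by each size's fraction at its cutting angle, and only then count workers.

Evidence for shifting optima is thin, so recalculate without sparse classes and see whether your cutoff holds.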